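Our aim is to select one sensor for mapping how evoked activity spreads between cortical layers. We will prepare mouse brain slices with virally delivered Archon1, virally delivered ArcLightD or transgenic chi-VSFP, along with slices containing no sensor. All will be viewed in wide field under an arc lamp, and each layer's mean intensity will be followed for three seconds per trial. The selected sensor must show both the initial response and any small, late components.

Candidates will be ranked on drift observed in our own layer averages. Literature photostability can invert that ranking, since laser measurements on single cells omit the weak excitation and tissue background present here. Our working assumption is a loss per trial of several percent for Archon1, a couple of percent for ArcLightD and around one percent for chi-VSFP. These expectations are weakly established and may depend on expression.

Every field will contribute stimulus-free trials of equal length and lighting. Their raw endpoints will give the drift score, 100 × (F_start − F_end) / F_start, accompanied by resting and lost counts. Sensor-free slices will provide background estimates for each filter set.

Evoked trials will have the stimulus-free trace subtracted before division by resting fluorescence. A held-out stimulus-free trial must flatten under the same procedure, and its residual will set the size that late components must exceed. Peak response will be scored separately, because Archon1 could give the strongest signal yet drift by twice that amount.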